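In auditory thalamocortical slices that generate UP states (recurrent network bursts), the bursts can begin at lower currents than detectable short-latency spiking. Turning the current down to avoid them therefore risks losing the directly driven cells you want to map. Stronger stimulation in normal ACSF makes calcium imaging overcount those cells, because most responders fire only during UP states.

The threshold ordering rests on limited evidence. A few excitable layer 5 cells may ignite the network, or sparse direct spikes may simply escape detection. In any recurrent circuit, slow imaging cannot separate direct from network-driven spikes, and nothing guarantees a current that evokes only the former.

To enrich for direct responders, suppress the network:

1. Choose a current while monitoring layer 5 multiunit activity. A workable setting, typically 50–100 μA, makes four pulses at 40 Hz evoke UP states on consecutive trials in normal ACSF but not in high-divalent ACSF.
2. Raise Ca²⁺ from 2.1 to 4 mM and Mg²⁺ from 1.4 to 4.2 mM, replacing phosphate and sulfate salts with chlorides. Alternatively, add 40 μM APV.
3. Confirm that UP states disappear and the early field potential remains, then image. Expect roughly a tenth to a fifth as many responders.
4. Patch some responders. Workable monosynaptic criteria are EPSP latency under 5 ms, spike latency under 10 ms and jitter under 1 ms, although directly driven Martinotti-like cells can fire later. Test for antidromic firing with 10 μM CNQX plus 40 μM APV.

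Suppression can make direct spiking less likely, possibly in some cell types more than others. A preserved field potential shows that synaptic input survives, but does not show that spiking does. Treat the map as a possibly biased subset of direct responders.

These observations come from young mouse auditory cortex under electrical stimulation. The threshold ordering and current range shouldn't be assumed in another cortical area or ACSF recipe. In similar preparations, run a quick intensity series by default: step through about 10–150 μA in normal ACSF, scoring pulse-locked spikes and UP states separately in layers 4 and 5. If your conclusion depends on completeness, also follow a few direct responders on-cell through wash-in to see whether they drop out.

Weak stimulation is right for minimal, subthreshold synaptic responses. Normal ACSF is right when electrical recording resolves responses before UP-state onset, or when you are studying total evoked spiking or UP states themselves. For imaging direct responders, stay in normal ACSF if early spiking is reliable and levels off below the UP-state threshold. Otherwise, set the current as in step 1 and suppress the network.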